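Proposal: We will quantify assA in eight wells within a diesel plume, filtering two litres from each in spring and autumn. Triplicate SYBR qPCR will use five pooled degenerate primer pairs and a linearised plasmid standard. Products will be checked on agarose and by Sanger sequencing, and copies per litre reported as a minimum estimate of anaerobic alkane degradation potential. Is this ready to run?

Review: The identity of a mixed product rests here on its length and one consensus read. Whenever different molecules coincide in the property measured, they tend to be recorded together under the expected name. Structural biologists meet this with guanine-rich DNA, where a single folded strand can travel alongside multistranded assemblies on a gel and be classed as one of them.

Your primers can copy unrelated groundwater genes, and SYBR will count those copies. Products of similar length will share the band, while individually rare sequences vanish beneath the Sanger trace. The proposed minimum could therefore overstate the plume's potential considerably.

Both checks can pass even when most distinct sequences cannot be identified as assA, so please treat the counts as potentially inflated and make two additions before starting. Sample uncontaminated wells at the same site, and deep-sequence products from high, low and background samples. Cluster the reads at about 97% identity and search a general nucleotide database. Multiply each count by its target read fraction, as a sensitivity check only, and claim enrichment only where the excess over background survives.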